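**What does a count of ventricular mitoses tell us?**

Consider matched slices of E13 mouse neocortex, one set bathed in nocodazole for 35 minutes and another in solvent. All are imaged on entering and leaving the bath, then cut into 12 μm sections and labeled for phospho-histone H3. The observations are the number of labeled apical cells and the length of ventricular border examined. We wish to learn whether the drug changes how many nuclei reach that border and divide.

Each observation arises from N mitotic cells distributed along a border of length L, giving a density D = 100N/L, with L in μm. Arrival and mitotic exit govern N, while cell shape governs L. Microtubule loss can affect both, because it thins the wall and widens the apical endfeet.

Take a stretch of tissue between two landmarks. Suppose that, relative to solvent, the drug multiplies its mitotic number by b and its length by s. Then:

D(treated) = 100bN/(sL) = (b/s) × D(control)

The raw ratio therefore estimates b/s, although the biological question concerns b. Set b = 1 and let s be 1.2–1.3, a plausible range for brief nocodazole. The ratio is then about 0.8, an apparent 20% loss with no change in number. Solving for b gives the central result:

**b = s × D(treated) / D(control)**

The procedure follows from this.

1. Trace the curved border between the same landmarks in the entry and exit images, parallel to the sectioning direction. A constant-width window fixes L by construction and cannot supply s.
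2. Obtain s by dividing the drug exit/entry ratio by the solvent exit/entry ratio.
3. Compute s × 100 × count / traced length for every treated slice, and compare it with control density.
4. State raw density, s and corrected density, carrying the error of s into b.

We assumed no spreading perpendicular to the section. Equal spreading in that direction leaves only 1/s as many cells within 12 μm, making the multiplier s² and possibly reversing the conclusion. Mean endfoot area from en face ZO-1 staining distinguishes these cases. It also confirms whether your tissue spreads at all, which needs checking because laboratories' findings disagree.

Finally, b below 1 is consistent with impaired migration. Since delayed mitotic exit raises b, only live tracking can quantify the arrivals prevented.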